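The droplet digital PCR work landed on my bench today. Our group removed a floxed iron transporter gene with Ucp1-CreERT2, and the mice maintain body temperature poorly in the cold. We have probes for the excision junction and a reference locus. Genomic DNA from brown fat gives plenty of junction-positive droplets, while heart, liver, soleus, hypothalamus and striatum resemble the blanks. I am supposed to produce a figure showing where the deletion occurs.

It is tempting to treat those empty droplets as the answer. Detecting a junction is much more sensitive than looking for a slight fall in mRNA. But the instrument can only count DNA that went into the tube, and we chose the tubes by guessing which organs matter for temperature.

This driver can recombine in a small fraction of choroid plexus cells while hypothalamus, striatum and peripheral organs show no transcript loss. Nobody collected the plexus. Ten more plausible organs could miss it just as easily, so I need a map before I extend the panel.

First, I will request a cross of our own CreERT2 line with Rosa26-tdTomato. Age, tamoxifen regimen and room temperature must match the knockout cohort. Cre-negative littermates will show background, and untreated carriers will show leak.

Second, I will go through the organs under a fluorescence stereomicroscope and follow with sections to identify the cells. The brain sections must include the ventricles with their plexus undisturbed.

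Third, I will dissect every labeled site separately from the real knockouts and run the junction assay. For anything too small, I can use an in situ probe against the deleted exon. Our locus may be harder to recombine than the reporter.

Fourth, I will check excision and transcript in white fat after cold exposure. It may brown and stay undeleted if tamoxifen has cleared by then.

Finally, I will ask whether transporter loss at any confirmed site could explain the temperature defect. The plexus handles iron, so I must check expression there. A plausible contribution would mean confirming with local deletion or an independent driver.

I should keep this in proportion. The line is highly selective, and the plexus evidence is scant, with no demonstrated physiological consequence. Meanwhile, my legend will list the sampled tissues and state that choroid plexus, a described site of sparse reporter recombination with this line, was not assayed.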